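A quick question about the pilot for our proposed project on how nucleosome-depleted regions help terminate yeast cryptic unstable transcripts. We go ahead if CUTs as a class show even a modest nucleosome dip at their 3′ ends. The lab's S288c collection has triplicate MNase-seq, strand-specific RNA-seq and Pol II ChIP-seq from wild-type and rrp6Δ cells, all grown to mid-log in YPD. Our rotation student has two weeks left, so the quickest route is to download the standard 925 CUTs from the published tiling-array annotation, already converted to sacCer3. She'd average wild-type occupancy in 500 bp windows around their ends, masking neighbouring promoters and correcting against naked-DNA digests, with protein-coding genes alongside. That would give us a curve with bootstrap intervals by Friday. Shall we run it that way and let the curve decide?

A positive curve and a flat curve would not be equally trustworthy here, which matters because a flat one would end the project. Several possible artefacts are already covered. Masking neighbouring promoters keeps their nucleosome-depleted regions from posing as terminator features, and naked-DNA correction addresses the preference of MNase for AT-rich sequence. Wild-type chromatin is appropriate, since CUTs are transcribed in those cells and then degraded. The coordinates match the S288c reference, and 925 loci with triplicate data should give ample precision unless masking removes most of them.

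A flat curve could still reflect imprecise ends, but a positive one needs scrutiny too, because the decision concerns CUTs as a class. What evidence is there that each downloaded entry behaves as a CUT in these cells? Wild-type occupancy cannot supply any. The defining property is accumulation without Rrp6, and the lab already has matched RNA-seq with which to test it in a few days.

Nothing in the proposal reveals whether doubtful entries are common, or which way they would push the average. That has emerged only by experiment, and the evidence so far is limited. A sizeable minority show little stabilization despite adequate expression, and they account for most of the mild 3′ dip, while confirmed CUTs show no clear one. Misclassified stable transcripts are a plausible explanation, though an unproven one. Filtering on expression alone would leave them in.

The student should therefore divide the list before viewing occupancy, confirming entries with a sustained increase of roughly twofold in rrp6Δ over wild type and setting aside those too faint to judge. She should check their ends against the same coverage, then plot confirmed and unconfirmed sets separately. The confirmed curve should decide the project, and a dip confined to the other set should not count in its favour.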